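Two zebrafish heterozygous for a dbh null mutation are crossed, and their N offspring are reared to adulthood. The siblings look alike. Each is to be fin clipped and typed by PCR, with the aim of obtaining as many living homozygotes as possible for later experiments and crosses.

A genotype becomes known only after anesthesia, so the dose must suit every possible genotype. About N/4 fish are dbh−/−, and these often die after standard tricaine at 0.16 mg/ml but survive 0.08 mg/ml. Testing the standard bath on k fish either endangers a homozygote or, with probability (3/4)^k, includes none and reassures falsely. It follows that every fish, including the first, should receive 0.08 mg/ml. That value has only one laboratory's experience behind it, so tally any deaths by genotype. Because mating also sometimes kills homozygotes, let heterozygotes carry the line.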